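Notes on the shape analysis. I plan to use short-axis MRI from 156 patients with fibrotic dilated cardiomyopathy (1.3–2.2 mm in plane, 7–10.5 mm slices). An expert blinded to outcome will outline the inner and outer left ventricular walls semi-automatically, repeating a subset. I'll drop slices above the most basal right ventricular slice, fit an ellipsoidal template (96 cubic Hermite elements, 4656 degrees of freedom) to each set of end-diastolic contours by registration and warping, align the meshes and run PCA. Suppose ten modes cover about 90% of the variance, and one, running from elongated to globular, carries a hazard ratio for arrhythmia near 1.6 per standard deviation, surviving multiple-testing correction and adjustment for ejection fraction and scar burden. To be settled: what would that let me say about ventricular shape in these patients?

My first question is whether the mode belongs to the patients or to the template. An ellipsoid could impose its own shape if the fit were too stiff, but 4656 degrees of freedom give ample room to follow these contours. Smoothing may erase a small bulge or focal thinning, whereas the difference between an elongated and a globular ventricle spans many millimetres, often a centimetre or more. Fitting errors would have to approach that scale and also track outcome. I would expect them to be roughly a pixel, which I can confirm from contour-to-mesh distances, and a shared template should tend to shrink differences between patients.

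I am a little less sure of ventricular length, given the thick slices and the basal cut. One slice is roughly a tenth of the long axis, so this could add noticeable noise to a sphericity score. Still, the rule is the same for everyone and the outlining is blinded, so I would expect it mainly to weaken the association. Refitting the repeated outlines and varying the basal slice would show how stable the scores are.

Could globular simply mean larger? Dilated ventricles tend to become rounder, and ejection fraction does not fully capture size. That would leave the association intact, but I would add indexed end-diastolic volume to the model before claiming that shape contributes beyond dilation.

So I could say that elongated-to-globular variation is a real feature of end-diastolic anatomy in these patients, and that it is associated with arrhythmia independently of ejection fraction and scar burden. Assuming the score increases towards globular, each standard deviation corresponds to about 60% higher hazard, which I would report with its confidence interval. The 90% describes variance in the fitted shapes, not arrhythmic risk explained. I would present this as a credible prognostic association, with causation unestablished and clinical prediction awaiting an independent cohort.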